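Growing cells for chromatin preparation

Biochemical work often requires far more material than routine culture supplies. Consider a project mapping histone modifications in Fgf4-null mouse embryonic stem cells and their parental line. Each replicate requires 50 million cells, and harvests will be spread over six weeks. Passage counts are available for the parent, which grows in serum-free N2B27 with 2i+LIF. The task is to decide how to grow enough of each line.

The usual approach applies the parent's medium and growth rate to both lines, and it can greatly overestimate the mutant harvest. Although 2i already inhibits MEK downstream of FGF4, cells lacking this ligand can multiply far more slowly over prolonged serum-free culture. Such deficits compound: halving the expansion per passage leaves one eighth of the material after three passages.

The mutant should instead be expanded on fibronectin in 2i+LIF containing 10% fetal bovine serum. At least one day before harvest, it is returned to serum-free medium so that serum signals are less likely to mask its own. A parental culture with the same serum history makes the chromatin comparison fairer.

Because serum may restore growth only partly, the starting number comes from recent mutant counts. If F is the ratio of harvested to seeded cells, obtaining N cells in k passages takes at least N/F^k.

The slowdown is an unexplained practical observation from one genetic background. Its extent in another is best judged by counting sister cultures with and without serum over many passages.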